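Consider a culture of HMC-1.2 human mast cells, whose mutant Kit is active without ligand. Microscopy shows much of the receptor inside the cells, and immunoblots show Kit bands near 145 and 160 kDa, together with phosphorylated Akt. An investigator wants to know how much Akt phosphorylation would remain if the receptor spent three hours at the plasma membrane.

Let M be the amount of mature Kit, the upper band. If it is supplied at rate s and degraded with rate constant k, then dM/dt = s − kM, and M tends towards s/k.

Entry through clathrin pits leads to slow degradation, so k is normally small. Closing those pits appears to redirect Kit into raft uptake, with heavier ubiquitination and faster destruction. Thus k rises, and M falls visibly within three hours.

Now approximate the Akt signal as A = aM, where a is output per receptor at its current location. A fall in A can be assigned wholly to a only if M holds steady. That requires closing the raft route too.

It follows that 50 µM Pitstop 2 and 1 µg/mL filipin should be applied simultaneously for three hours at 37 °C, alongside vehicle and single-drug controls. For each, calculate R = (mature Kit/loading control) ÷ (the same ratio in vehicle). Interpret phospho-Akt/total Akt only when R is near one and staining confirms surface Kit, allowing for any effect of filipin alone.

Experimental support is limited and inconsistent across laboratories, so measure R in your own culture.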